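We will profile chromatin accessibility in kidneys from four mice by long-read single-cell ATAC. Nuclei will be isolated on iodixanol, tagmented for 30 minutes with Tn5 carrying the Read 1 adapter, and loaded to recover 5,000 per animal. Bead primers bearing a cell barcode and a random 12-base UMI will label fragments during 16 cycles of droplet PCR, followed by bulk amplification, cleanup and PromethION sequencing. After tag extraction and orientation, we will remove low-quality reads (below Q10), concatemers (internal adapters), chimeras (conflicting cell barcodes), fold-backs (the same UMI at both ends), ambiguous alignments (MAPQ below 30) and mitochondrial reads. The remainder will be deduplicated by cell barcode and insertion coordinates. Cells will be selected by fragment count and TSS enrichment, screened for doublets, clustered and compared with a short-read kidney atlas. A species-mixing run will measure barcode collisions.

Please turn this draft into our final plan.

Most of this draft can stand. Kidney is rich in mitochondria, but iodixanol purification and the mitochondrial filter address that. Droplet PCR can give copies of one fragment different UMIs, which would inflate UMI counts, but you deduplicate by coordinates. Species mixing and doublet screening cover shared barcodes, and both ends of a legitimate fragment should carry the same cell barcode, so the chimera rule is reasonable.

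My concern is the fold-back rule. Matching UMIs identify an artefact in libraries with two different ends, where only one end should carry the tag. Your Tn5 puts Read 1 on both ends, so every denatured strand has complementary termini and can close into a panhandle. Consider an early product with a bead primer at its 5′ end and only the adapter complement at its 3′ end. When those adapters pair, the polymerase can extend the 3′ end across the strand's own UMI and barcode. The result is a perfectly good genomic fragment with the same UMI at both ends.

The tiny chance of two random 12-base sequences matching therefore offers no protection. I cannot say how common these molecules will be, since later priming can replace a UMI, but pairing within a strand is fast and the loss could be substantial. It would probably depend on fragment length too, distorting size distributions and pushing sparse cells below your cutoff. Neither species mixing nor broad agreement with the atlas would reliably reveal it. A true fold-back is distinguishable because its genomic sequence doubles back over the same locus on the opposite strand.

The final plan should run as drafted, with the fold-back criterion replaced by this sentence: "Fold-backs will be identified after alignment as reads whose insert covers the same locus twice in opposite orientations; reads with a single continuous insert will be retained whether or not their terminal UMIs match."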